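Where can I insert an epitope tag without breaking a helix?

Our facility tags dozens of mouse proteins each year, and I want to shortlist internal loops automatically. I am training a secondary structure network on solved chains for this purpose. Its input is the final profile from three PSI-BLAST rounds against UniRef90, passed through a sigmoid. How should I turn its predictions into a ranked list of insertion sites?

**Best answer:** Those profiles summarize whichever relatives the search has collected, and each round collects more distant ones. By round 3, some may have a helix where your protein has a loop. That probably blurs the signal your ranking needs, so revisit the inputs first. Combining the first two profiles may gain a point or two of residue accuracy.

Rerun full sequences, allowing thousands of hits, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`. Check that you get two profiles, and duplicate the first if the search converges early. Retrain on both raw log-odds blocks (40 columns) plus the one-hot sequence. Dropping the sigmoid keeps strong scores distinguishable and may help slightly.

Not every lab sees a benefit, so compare against your current model on validation chains, using several seeds and a bootstrap over chains. Test the winner once on chains below 25% identity to all development data.

Then rank short windows by mean predicted loop probability, and confirm experimentally that the tagged proteins still work.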